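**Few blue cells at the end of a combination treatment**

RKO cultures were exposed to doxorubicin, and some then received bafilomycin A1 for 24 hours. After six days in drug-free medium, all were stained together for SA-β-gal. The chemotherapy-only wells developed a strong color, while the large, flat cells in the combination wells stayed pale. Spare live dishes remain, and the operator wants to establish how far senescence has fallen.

**Likely cause:** Senescence may not have fallen. Bafilomycin can suppress this lysosomal stain for at least a week after removal, so any score requiring blue cells can falsely indicate clearance. LysoTracker brightness does not rule this out.

**Remedy:** Remove SA-β-gal from the scoring criteria. Label spare cultures with EdU for 24 hours and count the unlabeled cells whose size and p21 both exceed the untreated 95th percentile.

Count another dish from each arm, fix in 70% ethanol, and analyze at least 10,000 events after propidium iodide and RNase staining. Set 2C from untreated cells and retain giant singlets. Report cells above 4C both as a fraction and per dish, because delayed diploid regrowth distorts percentages. Check death and per-cell IL-8 and VEGF secretion. In repeats, also sample before the inhibitor and at washout.

**Confirmation:** Suspect interference if staining matches the new score after doxorubicin alone but is the only readout to collapse after the combination.

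**Cautions:** Evidence beyond one cell line and dose is thin, so validate the score in RKO. Favor imaging when polyploid cells are rare, and watch for regrowth.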